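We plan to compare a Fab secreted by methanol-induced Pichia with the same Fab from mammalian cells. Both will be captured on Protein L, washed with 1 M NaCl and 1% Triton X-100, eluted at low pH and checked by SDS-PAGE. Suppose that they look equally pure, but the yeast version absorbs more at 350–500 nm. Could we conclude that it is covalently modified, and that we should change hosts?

Your argument is one of elimination: salt disrupts ionic binding, detergent disrupts hydrophobic binding, so what remains must be covalent. But a substance held by several kinds of contact may withstand each challenge separately, and one detergent's failure says little about another's.

Pichia makes a yellow pigment that probably binds in this mixed fashion. On nanobodies it outlasts imidazole, high salt and Triton X-100, however clean the gel, and yet it can be washed off. I suspect it could do likewise on your Fab, in which case you would abandon a usable host over a removable impurity.

The detergent that works on nanobodies is LDAO, which releases the color without noticeable loss of protein. Bind a small portion of yeast Fab and wash with 20 column volumes of 1% LDAO in 20 mM Tris, 150 mM NaCl, pH 8.0, then 30 without detergent, and elute as usual. Fabs and Protein L are untested here, so check the wash for leaked protein and confirm antigen binding. Compare spectra with untreated Fab at equal concentration. If the extra absorbance goes, keep the host and add the wash. If it stays, seek an adduct by mass spectrometry before calling it covalent.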